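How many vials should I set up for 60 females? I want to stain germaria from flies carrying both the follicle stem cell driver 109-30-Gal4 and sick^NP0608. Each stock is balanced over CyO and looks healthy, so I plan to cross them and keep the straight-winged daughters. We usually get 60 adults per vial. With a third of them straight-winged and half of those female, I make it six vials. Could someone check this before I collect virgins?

Your arithmetic is fine, but expect about zero of those daughters. The 109-30-Gal4 insertion lies in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608. Your straight-winged class would have two mutant copies of that gene. Since CyO homozygotes also die, essentially every adult will be curly, however many vials you set up.

The failure to complement was reported without progeny counts or a lethal stage, so rare survivors are possible. You can check with a pilot vial or two. If you find no straight wings among n adults, the approximate 95% upper limit on their frequency is 3/n.

Put your main effort into a different design. If you want to see where the insertions are expressed, cross each separately to a UAS reporter. If you want to know what *sick* does in follicle stem cells, use 109-30-Gal4 to drive *sick* RNAi, with temperature-sensitive Gal80 to confine knockdown to adults. Give your controls the same driver, because it already impairs one copy of *sick*.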